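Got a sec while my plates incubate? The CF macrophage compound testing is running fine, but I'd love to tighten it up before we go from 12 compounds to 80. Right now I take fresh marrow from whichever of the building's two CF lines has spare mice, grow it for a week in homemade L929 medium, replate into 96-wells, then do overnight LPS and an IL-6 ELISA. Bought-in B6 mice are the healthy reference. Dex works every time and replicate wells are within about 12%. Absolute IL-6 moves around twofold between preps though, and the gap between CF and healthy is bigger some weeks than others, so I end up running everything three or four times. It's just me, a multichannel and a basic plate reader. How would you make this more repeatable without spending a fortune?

I'd switch to a frozen marrow bank from one CF line and its wild-type littermates. Your dex and replicates say the assay is sound, so the variation is probably in the cells. Alternating lines and using bought-in B6 also mixes background and microbiota differences into your CF gap.

Check both full strain names and choose a line without the FABP-hCFTR gut-correction transgene. Marrow macrophages from those gut-corrected knockouts express human CFTR, which may shrink your gap. See whether your weak weeks track with one line.

Bank three or four age- and sex-matched mice per genotype, separately, at about 10 million cells per vial in 90% FBS with 10% DMSO. Make one pooled batch of L929 medium for the whole screen, reserve one serum lot and freeze single-use LPS aliquots. Recombinant M-CSF at 20 ng/mL is easier if you can afford it.

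Plate 50,000 cells per well on day seven and rest them overnight. Run one LPS titration on the thawed cells and pick a dose below the plateau, often 1 to 10 ng/mL. Fill edge wells with PBS, put unstimulated, vehicle and dex wells on every plate, and express results as a percentage of that plate's LPS plus vehicle. Twofold drift then matters much less.

Screen all 80 in CF cells at one concentration in duplicate, about four plates, and repeat with a second mouse. Save dose responses and wild-type comparisons for the hits. After collecting supernatants, run resazurin or MTT on the cells, because toxic compounds look like excellent IL-6 inhibitors.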